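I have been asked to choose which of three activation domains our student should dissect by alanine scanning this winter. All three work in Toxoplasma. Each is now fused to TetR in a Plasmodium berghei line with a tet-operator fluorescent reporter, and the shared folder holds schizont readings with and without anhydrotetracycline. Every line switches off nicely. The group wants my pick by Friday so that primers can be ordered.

Hold the primers until we have compared each fusion with TetR alone. In this parasite, bare TetR can give repressible fluorescence, so we could spend months mutating a domain that contributes nothing, whatever it does in Toxoplasma. I need single-copy integrants sharing locus, promoters and reporter, with similar TetR abundance. For untreated schizonts, I will subtract wild-type fluorescence from every mean and divide each fusion by TetR-only, taking their difference if that baseline is nearly zero. Only domains significantly above TetR-only over independent experiments qualify for scanning, and possibly none will.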